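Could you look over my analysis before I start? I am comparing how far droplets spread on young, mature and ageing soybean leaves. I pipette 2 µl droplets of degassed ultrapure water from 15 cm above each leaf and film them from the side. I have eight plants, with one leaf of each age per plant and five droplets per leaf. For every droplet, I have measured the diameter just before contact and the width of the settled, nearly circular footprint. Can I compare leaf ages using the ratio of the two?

Yes, the ordinary spreading factor suits this experiment. It can mislead when pipetted liquids differ in surfactant content, because the more concentrated ones may carry bubbles more often. Those droplets appear bigger without containing more liquid, which pushes their ratios down. You are using degassed pure water throughout, so there is no surfactant to stabilise bubbles, and the droplets are made the same way for every leaf age.

Calculate β = D/D₀ for each impact, dividing its footprint width by its own diameter before contact. Take the width at the same elapsed time in every film, once movement has stopped.

Next, average the five values from each leaf, since droplets on one leaf are not independent biological replicates. Compare the three ages with plant as a blocking factor, and give the differences with confidence intervals. Record any droplets that bounced or split separately, as they have no comparable footprint.

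State the volume, height and measurement time in your report. You can read a higher β as greater spreading of water on leaves of that age.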